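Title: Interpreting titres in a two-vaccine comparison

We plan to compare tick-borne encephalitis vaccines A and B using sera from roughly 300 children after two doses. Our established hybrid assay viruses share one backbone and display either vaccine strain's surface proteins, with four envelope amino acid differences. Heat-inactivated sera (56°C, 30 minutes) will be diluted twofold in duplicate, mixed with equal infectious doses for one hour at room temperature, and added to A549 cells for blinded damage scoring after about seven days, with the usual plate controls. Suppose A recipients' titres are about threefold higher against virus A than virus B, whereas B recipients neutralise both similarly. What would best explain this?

The telling detail is the asymmetry: only A recipients distinguish the two viruses. If virus A were simply easier to neutralise, or had been added at a lower effective dose, both groups should show higher titres against it. The B recipients' similar titres argue against that as the sole explanation. Heat inactivation, cells and scoring are shared, and the common backbone points to the surface proteins as the source of the difference.

Threefold is only about one and a half dilution steps, which would be unconvincing for one serum. As a paired geometric mean difference in a group of perhaps 150 children, it is well beyond random titration error.

The best explanation is that vaccine A induces a substantial share of strain-specific neutralising antibodies, whose binding depends on one or more of the four differing envelope residues. As a rough guide, a threefold drop means that about two thirds of the activity measured against virus A does not carry over to virus B. Vaccine B's response appears directed mainly at epitopes the viruses share. So few residues can have this effect because polyclonal neutralisation is often dominated by a small number of sites, and a single exposed residue can alter one of them.

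To analyse it, calculate each child's log titre ratio between the viruses and compare those ratios between vaccine groups. Report the vaccine comparison separately for each virus, since using virus A alone would favour vaccine A about threefold relative to using virus B. The result would show that the vaccines induce antibodies of different fine specificity. Which titre better reflects protection depends on which envelope more closely matches circulating strains.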